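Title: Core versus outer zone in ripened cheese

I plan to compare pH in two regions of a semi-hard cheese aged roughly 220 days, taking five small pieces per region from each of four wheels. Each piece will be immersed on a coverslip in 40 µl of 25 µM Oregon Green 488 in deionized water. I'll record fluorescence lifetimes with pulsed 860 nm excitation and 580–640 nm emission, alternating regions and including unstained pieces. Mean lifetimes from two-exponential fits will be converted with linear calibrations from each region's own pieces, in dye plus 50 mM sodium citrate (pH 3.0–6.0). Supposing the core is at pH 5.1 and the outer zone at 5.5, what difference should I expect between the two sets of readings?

Oregon Green 488 has a pKa near 4.7, so both regions lie within its responsive range, although sensitivity tapers towards 5.5. Calibration pieces equilibrated to the citrate pH account for each region's effects on lifetime, and the unstained pieces show any background.

Could the unbuffered staining solution itself move the pH? It would have to compete with the cheese's casein, phosphate and lactate, which together buffer at very roughly 100 mmol per kilogram per pH unit. Even a 10 mg piece would then need about a micromole of acid or base to shift one unit. Your drop contains only one nanomole of dye, and deionized water has almost no buffering capacity. Dilution may raise the pH by roughly a tenth or two as ionic strength and mineral equilibria adjust, but it will act similarly in both regions and largely cancel.

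Average the pieces within each region and compare the four wheels as pairs. You should find the outer zone reading about 0.4 pH units higher than the core.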